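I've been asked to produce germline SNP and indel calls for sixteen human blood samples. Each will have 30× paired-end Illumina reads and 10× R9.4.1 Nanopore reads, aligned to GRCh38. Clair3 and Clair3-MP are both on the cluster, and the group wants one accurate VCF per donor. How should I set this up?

My two sources are very unequal: one is sufficient already, and the other is thin and noisy. Pooling such evidence can backfire, since the weaker source has few mistakes to fix and many correct answers to disturb. Even a model trained on the mixture needn't ignore it.

Here the Nanopore reads would contribute poorly supported candidates and conflicting alleles in homopolymers and short tandem repeats. I could hand over worse genotypes while believing I had improved them.

Adding 10× R9.4.1 to 30× Illumina can roughly triple the error, with indels hit hardest, so I'll start with Illumina alone. Combining would appeal below about 15× Illumina, or for SNPs and duplications with Nanopore near 30×. Labs report mixed results, so I'll also call a held-out truth sample both ways at our depths, score SNPs and indels separately, and switch only if joint calling lowers the error.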